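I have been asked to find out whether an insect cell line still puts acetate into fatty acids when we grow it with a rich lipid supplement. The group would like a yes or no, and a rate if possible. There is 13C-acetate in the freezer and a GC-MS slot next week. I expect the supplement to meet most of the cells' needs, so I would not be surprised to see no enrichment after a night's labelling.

If I wrote "no synthesis" under a flat trace, I could be dismissing a working pathway just because the answer suited me. Insect-stage trypanosomes grown with serum show no clear fatty acid enrichment by 13C GC-MS, yet take 14C-acetate into fatty acids about as fast as into sterols. Dilution in a large pool is one possible explanation, though differences between the assays could also be responsible. I cannot assume my cells share that behaviour, but it gives me good reason to check.

I need [1-14C]acetate, a known total acetate concentration, a cell count and a reference culture labelled in parallel. After extracting the lipids, I will make methyl esters from a measured share, run an aliquot on a thin-layer plate and count the band. Its dpm divided by the medium's dpm per nmol gives acetate retained. I will correct for the share and the aliquot, then divide by time and cell number. That figure omits other precursors.

I will base my answer on the 14C rate and describe any flat 13C trace as below detection.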